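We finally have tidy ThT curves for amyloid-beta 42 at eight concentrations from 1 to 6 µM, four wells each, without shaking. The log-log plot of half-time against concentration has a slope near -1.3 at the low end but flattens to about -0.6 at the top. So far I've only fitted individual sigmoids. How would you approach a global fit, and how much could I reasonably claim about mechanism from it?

I'd fit the multistep secondary nucleation model in AmyloFit. Your slopes suggest saturating secondary nucleation, which takes the exponent from about -1.5 towards -0.5.

- Normalise each well, keep replicates separate, and check that plateau fluorescence scales with concentration.
- Fix both nucleation orders at 2 initially. Fit three shared parameters: the saturation constant and the products of the elongation rate constant with each nucleation rate constant.
- Compare residuals against unsaturated secondary nucleation, fragmentation and saturating elongation models. The last can flatten the slope too, but only by about 0.5.
- Vary the starting guesses, and estimate uncertainty from independent monomer preparations, since wells understate it.

A good fit lets you say that the kinetics are consistent with dominant, saturating secondary nucleation. It won't give individual rate constants or identify oligomers, and the saturation constant is only reliable if half-saturation falls within your range.

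To strengthen the claim, repeat the series with seeds. About 1% by monomer equivalents should sharply shorten the lag if secondary processes dominate. At 30%, the initial rate reports elongation and should be linear in monomer unless that step saturates. Use monomer fresh from gel filtration, because stray seeds distort the scaling.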